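The plasma zone on a glass-fibre blood strip looks the same from end to end. Yet a piece cut beside the red cells yields much more protein than one cut further along, for reasons unknown. Cut two strips at different places, and identical blood appears to differ.

Fly geneticists face a similar trap. Patches of slow-growing cells cover less of the developing wing in males than in females, also for unknown reasons. A treated group that happens to contain more females can therefore appear rescued. In both cases, the part chosen for measurement has changed, and the difference is credited to the whole.

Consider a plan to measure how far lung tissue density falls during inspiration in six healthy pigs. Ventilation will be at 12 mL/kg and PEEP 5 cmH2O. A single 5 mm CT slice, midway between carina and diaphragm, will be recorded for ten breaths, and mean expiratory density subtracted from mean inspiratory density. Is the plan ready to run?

Here the scanner makes the cut, and breathing moves the strip. The two phases sample different mixtures of tissue, as the fly groups sample different mixtures of sexes. Larvae can be sorted beforehand, but lung cannot be held in place, so its movement must be measured.

One might expect better-aerated lung to arrive from above. In pigs, however, density at this level can increase towards the hila by about 3 HU/mm. Inspiration draws that denser tissue into the plane, probably concealing 5–15 HU of the fall. The plan would understate the tissue's response.

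Not every laboratory finds this gradient, so add a measurement of it. Acquire three adjacent slices together during ventilation, omit large vessels and bronchi, and fit inspiratory density against position to obtain g, positive cranially. Obtain caudal displacement d by deformable registration of expiratory and inspiratory volume scans. Then estimate tissue change as observed change − g × d. For an observed −70 HU, with g = 3 HU/mm and d = 3 mm, this gives −79 HU. Report both values, since the correction awaits direct validation.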